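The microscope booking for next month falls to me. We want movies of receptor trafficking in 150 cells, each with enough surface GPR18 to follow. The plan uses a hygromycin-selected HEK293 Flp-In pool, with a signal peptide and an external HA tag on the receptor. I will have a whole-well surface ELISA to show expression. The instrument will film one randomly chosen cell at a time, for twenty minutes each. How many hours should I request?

The natural first move is to see a healthy ELISA signal, assume every cell is usable, and book 150 times twenty minutes, or fifty hours. That would leave me short. HEK293 Flp-In pools express GPR18 very unevenly, with some cells showing none, and this remains true of the stronger signal-peptide construct. The ELISA cannot tell me what fraction is worth filming. I have no dependable typical fraction to borrow, so I need my own.

First, I'll stain HA on chilled live cells, with untransfected parental HEK293 cells alongside to fix the detection threshold. Surface staining is the relevant kind here. Permeabilising would add intracellular GPR18, which can be most of the total.

Next, I'll image both samples with a nuclear dye and find cells by their nuclei. Finding them by receptor fluorescence would discard exactly the cells that will waste my booking.

Then I'll plot intensity per cell. If there is one compact positive peak, bright enough to track, fifty hours stands. If everything looks parental, I must improve detection before estimating anything. With a broad plot or a negative group, I'll try planning from the measured values.

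For that, I'll subtract background, turn values below zero into zeros, and scale the mean to 1. Absolute counts would need M = 0.602 × Bmax × P, with binding capacity Bmax in fmol/mg and P in picograms of protein per cell from the same preparation. Without a validated GPR18 binding ligand I'll stay in relative units, putting the brightness needed for tracking on the same scale.

If a fraction q clears that requirement, I should expect to film 150/q cells, taking 50/q hours. To allow for bad luck, I'll repeatedly resample the intensities and count the draws needed to collect 150 usable cells.

I'll stain this week and request enough hours to cover nine out of ten of those simulated sessions.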